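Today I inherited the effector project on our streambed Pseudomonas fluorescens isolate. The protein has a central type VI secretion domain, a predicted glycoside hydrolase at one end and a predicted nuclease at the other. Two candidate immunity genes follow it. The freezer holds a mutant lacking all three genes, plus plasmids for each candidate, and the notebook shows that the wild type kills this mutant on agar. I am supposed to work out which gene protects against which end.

I could just complement that mutant, but deleting immunity doesn't guarantee susceptibility. If kin tolerate the delivered hydrolase, one gene will explain all the protection, and I'll miss a whole pair. Secretion checks and catalytic mutants wouldn't expose it. Nobody knows how common this is, so I'll plan for two prey species.

First I'll express each domain in laboratory E. coli, sending the hydrolase to the periplasm, with the secretion domain alone as a control. That tests susceptibility, though not delivery.

E. coli also lacks immunity to our other effectors, whose killing would mask mine. I'll identify them by comparing wild-type and secretion-deficient secretomes, then delete them along with mine, keeping immunity and structural genes. This attacker must still secrete Hcp yet kill no more than a secretion mutant.

I'll add back empty vector, full effector or either truncation, verify secretion, and compete these against both species carrying neither, either or both candidates. Protection from a truncation by just one gene assigns a pair. If kin resolve both pairs, I can drop the E. coli panel.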